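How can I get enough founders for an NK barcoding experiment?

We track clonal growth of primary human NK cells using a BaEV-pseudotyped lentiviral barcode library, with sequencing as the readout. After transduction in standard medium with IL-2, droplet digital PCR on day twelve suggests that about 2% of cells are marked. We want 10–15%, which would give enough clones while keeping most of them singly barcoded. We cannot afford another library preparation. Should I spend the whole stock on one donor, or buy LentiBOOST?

Try raising the viscosity first. A barcode vector enters cells just as any other BaEV lentivirus does, and it works much better at about 3 cP than in standard medium at 0.8 cP. A gain of fivefold or more is plausible without harming growth. Extra vector gives less than proportional returns, while LentiBOOST helps less and is redundant once the medium is thickened.

Make 3% methylcellulose, roughly 56 kDa, in basal medium. Time 0.1–0.8% dilutions in a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Interpolate log viscosity against concentration to find 3 cP, since overshooting loses benefit. Mix to that concentration, counting the cell and vector volumes, with 100,000 cells per 200 µL and 100 U/mL IL-2. Wash after 24 hours. Keep your envelope, because NK cells have little of the VSV-G receptor.

The evidence is still slim, so pilot both media on one donor and repeat your day-twelve PCR. Check barcode diversity too, and lower the dose if marking exceeds your target.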